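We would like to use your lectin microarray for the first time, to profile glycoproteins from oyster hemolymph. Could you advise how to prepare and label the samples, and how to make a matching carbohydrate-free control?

I'd label cell-free plasma with Cy3 and use competing sugars as the main control, since neither periodate nor PNGase F leaves it carbohydrate-free. Draw hemolymph onto ice, spin at 800 g for 10 minutes, add protease inhibitors and clarify at 12,000 g. Exchange into PBS, since free amines compete for dye, but desalt into saline first to avoid phosphate precipitates.

Oxidize half with 10 to 20 mM sodium periodate in acetate, pH 4.5, for an hour in darkness. Desalt, reduce with borohydride and return to PBS. Mock-treat the remainder. Sugars lacking vicinal diols survive and may become more accessible, so some signals can persist or rise. Check these by sugar competition. PNGase F misses O-glycans and some invertebrate N-glycans.

Label equal amounts with Cy3 NHS ester for an hour at pH 8.3, remove free dye and try 0.03 to 2 µg/mL. Compare dye incorporation, as oxidized protein may label poorly. Include competing sugars, because oyster lectins can bind the printed lectins' own glycans.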